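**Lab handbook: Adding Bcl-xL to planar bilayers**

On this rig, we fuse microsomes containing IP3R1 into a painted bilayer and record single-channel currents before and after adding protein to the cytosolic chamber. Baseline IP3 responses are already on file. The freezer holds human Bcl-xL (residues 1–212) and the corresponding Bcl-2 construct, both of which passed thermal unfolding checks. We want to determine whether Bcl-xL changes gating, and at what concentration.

The Bcl-xL stock ends at residue 212, so it lacks its membrane anchor. Purified Bcl-2 tolerates that loss when inhibiting IP3R1, but Bcl-xL can give a false negative. The evidence comes from limited patch recordings, so establish the requirement on this rig.

1. Prepare residues 1–233 as the main reagent, because a relative's behavior cannot justify a deletion. An N-terminal His6 tag leaves the anchor free and may stay attached.

2. Check every batch by intact mass or isoelectric focusing. Bacterial clipping can remove the tail while preserving nickel binding and apparent gel size. If necessary, switch to inclusion bodies or cell-free synthesis with nanodisc insertion.

3. Measure activity on dye-loaded liposomes with 100 nM Bax, 20 nM cBid and 8–500 nM Bcl-xL, normalizing to release without Bcl-xL. Good batches halve release at roughly 20 nM. Thermal checks are insufficient because the truncation can be more stable yet ineffective throughout this range. Try 5–10 µM before labeling it inactive.

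4. Select submaximal IP3 from the bilayer baselines, since strong stimulation masks inhibition. Start near 1 µM with 200 nM free Ca²⁺ and 5 mM ATP, and adjust as needed. Also test around 100 nM IP3, because whether Bcl-xL sensitizes the receptor remains disputed.

5. Record with 0.1, 0.3 and 1 µM full-length protein, matching doses of the freezer stock, and vehicle. Include purified anchorless Bcl-2 to show that the rig detects inhibition.

6. Test specificity with full-length K87D Bcl-xL, which should barely alter gating. Confirm its liposome activity first, allowing for severalfold lower potency, because this less stable mutant could otherwise fail through simple deterioration.

7. Conclude that the anchor is required here if wild-type full-length Bcl-xL and Bcl-2 inhibit while shortened Bcl-xL does not. Restrict the claim to this assay, since it establishes neither the mechanism nor the anchor's role in cells.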